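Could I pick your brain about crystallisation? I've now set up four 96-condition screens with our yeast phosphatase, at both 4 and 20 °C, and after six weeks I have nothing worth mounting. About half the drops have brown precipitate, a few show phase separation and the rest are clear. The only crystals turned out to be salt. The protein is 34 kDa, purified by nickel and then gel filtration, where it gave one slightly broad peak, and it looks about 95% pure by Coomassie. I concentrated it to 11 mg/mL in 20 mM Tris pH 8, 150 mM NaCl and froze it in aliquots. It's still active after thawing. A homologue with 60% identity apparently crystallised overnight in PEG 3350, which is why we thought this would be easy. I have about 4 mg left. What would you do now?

I'd stop broad screening and improve the protein. Your mix of drops suggests the concentration is about right, so flexible ends or heterogeneity are likelier obstacles, and 60% identity guarantees little because crystal contacts depend on surface residues.

1. Compare your construct with what actually crystallised for the homologue and with an AlphaFold model. Start cloning two or three versions without disordered ends and with a cleavable tag, as this is your best bet.
2. Check 0.3 mg of thawed protein by SEC-MALS or analytical gel filtration, since activity doesn't prove uniformity. If it is heterogeneous, repurify with 1 mM TCEP, add ion exchange and use only the peak centre, unfrozen.
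3. Spend 0.3 mg on a thermal shift screen of pH, salt and ligands. Try 1 to 2 mM tungstate or vanadate, plus the appropriate metal if it needs one, because an occupied active site often rigidifies phosphatases.
4. Use about 2 mg, with the best ligand, in 200 nL drops. Set up a PACT screen and a grid of 10 to 25% PEG 3350 at pH 5.5 to 8.5. Duplicate these with 1:1000 chymotrypsin by weight to trim floppy regions.

If you can get homologue crystals, microseeding with them is well worth trying. Should the new constructs also fail, move to surface entropy reduction mutants or another yeast's orthologue.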